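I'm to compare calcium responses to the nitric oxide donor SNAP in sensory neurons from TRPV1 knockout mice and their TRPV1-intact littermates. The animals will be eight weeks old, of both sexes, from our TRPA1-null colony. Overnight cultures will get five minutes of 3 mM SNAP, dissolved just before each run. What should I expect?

Donor decay is the obvious worry, but every solution will be fresh.

I'll be crediting everything a deletion removes to the missing protein. That overstates its role whenever a second contributor suffers too. In HIV antibody mapping, a mutation meant to cover one site also blocks antibodies to its neighbour, inflating the first site's share.

Here the casualty would be TRPA1. Deleting TRPV1 can nearly erase its slow SNAP response, which acute blockade largely spares, though labs' results are mixed and anyone with both channels should check.

But neither of my groups has TRPA1, so there's no such response to lose. I expect fast responses in somewhat under a tenth of TRPV1-intact neurons, and background in the knockouts. I'll run the ordinary comparison and assign the difference to TRPV1.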